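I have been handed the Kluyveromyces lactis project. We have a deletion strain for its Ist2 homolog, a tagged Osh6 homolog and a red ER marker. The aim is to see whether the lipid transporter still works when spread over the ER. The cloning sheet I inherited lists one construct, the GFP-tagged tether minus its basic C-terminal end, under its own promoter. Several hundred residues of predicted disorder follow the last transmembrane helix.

That construct would leave a very long linker hanging free. In Saccharomyces cerevisiae, the equivalent, Ist2[1–877], can mislocalize and seemingly aggregate even at native promoter strength. Giving it another plasma membrane anchor rescues it, so the tail apparently needs holding at both ends. If mine behaves similarly, I could mistake a broken protein for an effect of location.

I will therefore map the region corresponding to Ist2 residues 704–761 and graft it onto a reliable ER resident, facing the cytosol. This is an untested idea, so I will try several versions, with roughly 20 to 40 spacer residues on the ER side. A re-anchored truncation will serve as a control, though it cannot relocate the transporter.

The evidence covers one tether, and labs disagree, so I must look for myself. I will image everything beside the full-length protein in the deletion strain, expecting a nuclear ring for general ER targeting. Recurring faint signal or puncta will mean redesigning. Then I will test recruitment against a binding-site mutant and assay transport separately.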